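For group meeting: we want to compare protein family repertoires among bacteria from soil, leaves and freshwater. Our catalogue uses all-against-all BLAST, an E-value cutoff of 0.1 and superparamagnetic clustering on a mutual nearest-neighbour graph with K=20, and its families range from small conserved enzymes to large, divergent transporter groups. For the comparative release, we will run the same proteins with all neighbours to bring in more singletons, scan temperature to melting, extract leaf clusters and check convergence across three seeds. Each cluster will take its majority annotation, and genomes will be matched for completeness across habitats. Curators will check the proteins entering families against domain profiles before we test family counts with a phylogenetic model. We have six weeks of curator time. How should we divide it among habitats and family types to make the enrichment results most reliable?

Before dividing the six weeks, we need to know whether curators would be looking where the errors arise. Chance matches seem a modest threat, since an E-value of 0.1 allows about one per ten queries, and a lone weak edge should break early on heating. Completeness matching and the phylogenetic model address the obvious habitat biases.

Removing the neighbour limit is a much larger change. An enzyme in a family of fifteen has at most fourteen relatives under either setting, whereas a transporter in a group of two thousand could go from twenty links to a thousand. Two subfamilies of five hundred, previously joined by a handful of edges, could now share tens of thousands. Even weak couplings add up at that scale, so the subfamilies may stay aligned until they melt together, leaving no temperature at which they appear as separate leaves. We cannot say how often this will happen, but it seems a serious risk for the divergent groups.

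Our checks would mostly miss it. Three seeds can agree on the same merger, majority annotation would hide the smaller partner, and incoming proteins would pass because they really do carry the shared domain. A sugar transporter enriched on leaves could then cancel against an amino acid transporter enriched in soil. Thirty working days might cover a few thousand quick decisions, far too few to rebuild such groups protein by protein.

We will therefore keep the K=20 families as the units for testing and use the extra links only to nominate singletons, admitting those that clearly match one family's profile without letting them join families together. We will give about four weeks to large transporter and multidomain groups, one to small enzymes and one to families driving the strongest enrichments, sampling habitats evenly throughout with their labels hidden.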